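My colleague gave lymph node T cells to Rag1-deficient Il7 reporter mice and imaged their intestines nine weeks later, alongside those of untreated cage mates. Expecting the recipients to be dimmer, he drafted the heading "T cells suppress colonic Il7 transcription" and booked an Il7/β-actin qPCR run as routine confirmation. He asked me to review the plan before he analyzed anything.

The qPCR may rise even if light falls. T cells consume IL-7, reversing epithelial overgrowth and apparently easing receptor-dependent repression of Il7. Having fewer epithelial cells dims the organ, but largely cancels in qPCR because their β-actin disappears too. He should count producers in sections, divide the fold change in colonic light by the fold change in producer number, and compare that quotient's direction with qPCR. Other groups' findings are mixed, so he should make this check before choosing any heading.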